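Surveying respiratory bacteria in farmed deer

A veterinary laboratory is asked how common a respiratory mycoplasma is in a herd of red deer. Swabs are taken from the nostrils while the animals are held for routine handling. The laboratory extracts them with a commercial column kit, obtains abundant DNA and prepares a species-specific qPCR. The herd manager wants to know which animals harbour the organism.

The usual practice is to test undiluted DNA, but column-purified nasal extracts can inhibit amplification completely. Test every extract both neat and at 1:10, and accept specific amplification in either. Dilution may reveal several times more positives. Even so, nasal swabs can miss most carriers, so sample the nasopharynx where possible, for more target, less background DNA and less inhibition. The evidence is limited and comes from sheep. If dilution simply adds about 3.3 cycles and uncovers no new positives, use neat DNA.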